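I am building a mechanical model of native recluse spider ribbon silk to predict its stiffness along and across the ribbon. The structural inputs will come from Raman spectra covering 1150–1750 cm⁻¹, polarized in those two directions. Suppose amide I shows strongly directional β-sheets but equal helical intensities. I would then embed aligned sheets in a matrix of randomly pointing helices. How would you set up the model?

Check the random-helix assumption before building on it. In this silk, helical amide I can look unpolarized while other helix-associated bands are polarized. On several ribbons, calculate P = (I∥ − I⊥)/(I∥ + I⊥) from fitted heights at 1658, 1266 and 1416 cm⁻¹, varying the neighboring peaks' number and widths. Three values near zero mean no detectable alignment, making your matrix reasonable. If the last two stay polarized, aligned helix types may be canceling in amide I, or other aligned structures may be contributing. Then treat orientation as unresolved, and calculate stiffness with both aligned and random helices.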